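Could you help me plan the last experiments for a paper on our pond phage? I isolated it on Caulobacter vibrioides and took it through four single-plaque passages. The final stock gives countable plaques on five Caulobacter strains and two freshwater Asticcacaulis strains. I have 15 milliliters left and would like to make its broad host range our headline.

A table like yours arises when anything in the tube replicates on each lawn. One versatile phage could produce it, but so could two narrower ones, which can stay together through repeated passages. Your headline depends on telling these cases apart.

Use the remaining stock for sequencing and de novo assembly. Account for every contig with substantial coverage, check doubtful joins against the reads, and look for mixed bases that could reveal close relatives. Also image many intact particles by electron microscopy, plotting capsid width against full tail length to expose separate clusters.

Should you find two genomes and two clusters, tentatively assign the longer tape measure gene to the longer tail. The gene and tail ratios should roughly agree, and the tail difference must clearly exceed your scatter.

Finally, run genome-specific PCR on plaques from all seven strains, alongside uninfected lawns. Keep the headline if one genome and one particle type explain everything. Otherwise, try isolating each member on a different host, verify the new stocks, and repeat the panel.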